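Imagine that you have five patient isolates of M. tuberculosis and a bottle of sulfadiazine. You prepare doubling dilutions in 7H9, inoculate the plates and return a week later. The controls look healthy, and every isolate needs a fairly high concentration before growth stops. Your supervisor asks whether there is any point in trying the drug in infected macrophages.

Most people would judge from those plates, but the medium is missing something macrophages seem to offer: vitamin B12. That vitamin switches off the methionine synthase MetE. In strains whose other synthase, MetH, is faulty, including CDC1551, folate is thought to get stuck in its methylated form, and sulfonamide MICs can fall a hundredfold.

So test each isolate three ways: unsupplemented, with B12 starting at 1 µM, and with B12 plus 1 mM methionine. Include a MetH-intact reference, and confirm growth without drug. Look for a large fall that spares the reference and persists with methionine.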